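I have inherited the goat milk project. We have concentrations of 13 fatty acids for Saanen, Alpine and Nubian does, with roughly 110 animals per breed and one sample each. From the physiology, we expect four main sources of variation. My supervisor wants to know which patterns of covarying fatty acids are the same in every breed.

The usual first move would be three PCAs, rotated and matched at a Tucker congruence of .95. But each would chase its own noise, and rotation can leave common and breed patterns mixed. Exactly shared components often miss that bar under even the most favorable rotation, so .89 wouldn't persuade me of a difference.

I'll force sharing and measure its cost instead. After standardizing within breeds, I'll fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with 4−s common columns in C and s breed columns in Bᵢ. Pooled data initialize C, and breed residuals initialize Bᵢ. The SVD Xᵢ[C, Bᵢ] = UDVᵀ gives scores Fᵢ = √nᵢ·UVᵀ for nᵢ does. I'll regress all data on common scores for C, regress each breed on its specific scores for Bᵢ, and repeat to convergence.

Across s = 0 to 4, I want the point where explained variance stops climbing appreciably. The columns still in C are my shared patterns. Performance with only three groups is unestablished, so I'll check recovery on mock data, including some with nothing shared.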